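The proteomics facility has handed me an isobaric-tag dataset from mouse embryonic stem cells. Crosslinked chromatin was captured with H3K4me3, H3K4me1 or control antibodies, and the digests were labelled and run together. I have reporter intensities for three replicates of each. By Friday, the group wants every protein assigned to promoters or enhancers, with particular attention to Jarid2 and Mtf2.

My first thought is to pick the brighter channel, but what does a channel measure? It counts protein recovered on marked fragments from everywhere that protein sits. Jarid2 and Mtf2 belong to PRC2, which spreads around repressed promoters over chromatin similarly low in both marks. I should expect near ties leaning toward false enhancer calls. Reporter ions cannot change which fragments were captured, and my three replicates will share the bias.

I will average replicates, require fivefold enrichment over control, and record each provisional call with its H3K4me3/H3K4me1 ratio. Above all, I will flag every PRC1 and PRC2 subunit by name, whichever channel wins. Their enhancer calls will read "possibly around repressed promoters", and other close calls will read "ambiguous".

I have no established cutoff for this protocol. For proteins with ChIP-seq, I will correlate binned signal with both marks, view whole domains with several kilobases of flank, and let the margins of my wrong calls define a near tie. Friday's report will give accuracy by class, with and without Polycomb.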